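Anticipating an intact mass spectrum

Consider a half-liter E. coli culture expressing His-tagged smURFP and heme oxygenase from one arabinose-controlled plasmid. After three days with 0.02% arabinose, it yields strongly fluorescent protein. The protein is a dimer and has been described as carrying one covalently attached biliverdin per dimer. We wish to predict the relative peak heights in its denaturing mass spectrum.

The quoted stoichiometry suggests equal peaks, but loading varies with expression level. At this strong induction, synthesis probably outpaces biliverdin supply, so predict an unmodified peak roughly four times taller than its partner 583 Da above. With tenfold less arabinose, expect the heavier peak to dominate, since both sites can fill. Treating that weakly induced material with excess biliverdin should almost erase the lighter peak. These proportions rest on sparse evidence. Check them by dividing the heavier peak's deconvoluted intensity by the sum of both, which estimates occupancy if they ionize similarly.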